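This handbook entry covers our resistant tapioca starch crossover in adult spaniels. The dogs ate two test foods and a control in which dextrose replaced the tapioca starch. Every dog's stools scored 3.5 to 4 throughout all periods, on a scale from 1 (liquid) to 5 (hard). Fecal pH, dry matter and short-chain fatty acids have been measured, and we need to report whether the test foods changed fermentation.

Fecal fatty acids reflect bacterial production, absorption and dilution. When a sugary control causes diarrhea, their concentrations can fall, falsely flattering starch. These spaniels had normal stools throughout, so proceed normally.

1. Report stool scores by diet, because experience with dextrose is mixed and tolerance needs checking locally.
2. Divide wet fatty acid concentrations by the dry matter fraction to remove ordinary moisture differences.
3. Model diet, period and dog, since measurements repeat within animals.
4. Report all pairwise contrasts as diet effects, keeping the control because it was tolerated.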